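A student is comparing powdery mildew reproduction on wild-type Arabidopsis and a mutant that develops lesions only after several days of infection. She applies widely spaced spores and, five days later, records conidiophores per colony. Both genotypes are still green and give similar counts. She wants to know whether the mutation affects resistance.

**1. Why is her result inconclusive?**

Sparse inoculation can delay necrosis, so she may have scored before resistance acted.

**2. What should she do next?**

She should apply about 100 conidia/mm² and count conidiophores on day seven in random fields, including necrotic and empty ones. Because colonies merge, she divides by the area sampled. Sparsely inoculated plants remain her comparison.

**3. Would a difference prove that density matters?**

No, because timing and scoring also changed. She should compare genotypes per area at 1, 20 and 100 conidia/mm² on both days.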